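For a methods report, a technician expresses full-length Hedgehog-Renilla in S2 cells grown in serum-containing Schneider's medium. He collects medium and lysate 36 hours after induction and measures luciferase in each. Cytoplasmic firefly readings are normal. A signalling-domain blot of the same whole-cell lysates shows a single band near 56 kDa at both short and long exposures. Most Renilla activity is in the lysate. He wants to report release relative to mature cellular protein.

A hasty answer would blame cholesterol shortage and wrongly reject a usable measurement.

Question 1. When would that suspicion be justified?

Answer. Fly cells cannot produce sterols, so overexpressed Hedgehog can exhaust the cholesterol available for self-cleavage. Uncleaved fusion then appears near 80 kDa and inflates the lysate reading. Adding cholesterol before and during induction is the remedy in that case.

Question 2. Which observation settles the matter here?

Answer. Even the long exposure shows only the 56 kDa processed form. The fraction f = processed/(processed + precursor) is therefore essentially 1. His medium supports complete processing at this expression level, and extra cholesterol should make little difference.

Question 3. What should he report?

Answer. He should subtract blanks, account for sample volumes and calculate R = medium activity/lysate activity as usual. Since R/f equals R, no adjustment is needed. He can present the ratio with the blot and medium recipe, and state that most mature reporter remains associated with cells. The ratio alone does not tell him how strongly the anchor holds it.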